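Cells bring their recent circumstances into an assay. A probiotic E. coli strain that blood serum kills after growth in rich broth can multiply in that serum after growth in minimal medium. Nobody knows why.

Likewise, Acinetobacter from an unshaken starter culture builds more biofilm on glass than equally diluted cells from a shaken one, probably because accumulated signals prime attachment. Neither assay gives its cells a fresh start, which bears on this electrophysiology query.

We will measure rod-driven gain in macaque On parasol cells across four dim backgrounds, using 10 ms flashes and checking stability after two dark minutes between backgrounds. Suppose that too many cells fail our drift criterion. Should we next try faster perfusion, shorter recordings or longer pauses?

Your checks are uniform, but what precedes them varies, so carryover could pass for drift. Background light is your equivalent of the starter culture, though no common mechanism is implied. These cells have a nonlinearity that holds dark gain slightly below maximum and seems to relax after exposure. Healthy cells may then fail because their gain rises. Recovery time is poorly known, so longer pauses are a gamble.

Replace the check first, because darkness is an unreliable reference even with negligible bleaching. Take all dark responses at the outset, preferably in fresh tissue. Go straight to about 0.05 isomerizations per rod per second, repeat identical flashes there after every background, and apply your criterion to those blocks.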